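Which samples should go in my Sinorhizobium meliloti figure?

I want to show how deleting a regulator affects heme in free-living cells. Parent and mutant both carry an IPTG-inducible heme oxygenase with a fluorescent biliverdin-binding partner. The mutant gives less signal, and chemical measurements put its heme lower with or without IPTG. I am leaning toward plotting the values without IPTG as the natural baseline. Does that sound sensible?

Neither set gives the natural baseline. Promoters leak, so cells without IPTG may still make an enzyme that consumes heme, with different consequences in each genotype. Chemical confirmation cannot undo that. Your deficit might persist, vanish or turn into a surplus without the construct.

Grow plasmid-free or empty-vector versions of both strains beside your current groups, keeping medium, heme supply and harvest time alike. Measure heme chemically, normalize to biomass, and plot mutant divided by parent for every condition. Attribute only the sensor-free ratio to the deletion itself.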